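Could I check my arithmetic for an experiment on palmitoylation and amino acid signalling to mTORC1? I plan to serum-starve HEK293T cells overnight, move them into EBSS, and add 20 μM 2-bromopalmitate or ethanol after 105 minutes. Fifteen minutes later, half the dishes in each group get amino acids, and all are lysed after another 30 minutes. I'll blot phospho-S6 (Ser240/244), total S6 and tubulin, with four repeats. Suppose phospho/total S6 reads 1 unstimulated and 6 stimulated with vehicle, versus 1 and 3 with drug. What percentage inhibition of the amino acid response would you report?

The amino acid response is the rise above the matching unstimulated dishes, so I'd subtract the baselines first. With vehicle, that is 6 − 1 = 5, and with drug it is 3 − 1 = 2. The drug leaves two fifths of the response. Comparing 3 directly with 6 would give 50%, but that includes signal that was there without amino acids.

Since 2-bromopalmitate acts on many enzymes, could it just be lowering S6 phosphorylation across the board? A general halving would turn 6 into 3, but it would also turn the baseline of 1 into 0.5. Your unstimulated dishes receive the same 45 minutes of drug and still read 1, so, with all four conditions on a common scale, a general drop doesn't account for these numbers. Dividing by total S6 also takes care of differences in protein amount.

I'd calculate the percentage within each of the four repeats and give the mean and spread. For these values, 100 × (1 − 2/5) gives 60% inhibition of the amino acid response.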